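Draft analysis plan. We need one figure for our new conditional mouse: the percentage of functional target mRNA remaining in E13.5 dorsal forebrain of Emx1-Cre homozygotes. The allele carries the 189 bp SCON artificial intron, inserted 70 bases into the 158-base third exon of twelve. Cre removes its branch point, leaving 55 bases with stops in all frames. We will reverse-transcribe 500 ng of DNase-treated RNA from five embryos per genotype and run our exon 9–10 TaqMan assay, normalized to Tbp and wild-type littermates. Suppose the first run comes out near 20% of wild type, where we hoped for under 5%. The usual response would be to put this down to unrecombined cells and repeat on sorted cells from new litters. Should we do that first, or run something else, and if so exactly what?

Unrecombined cells are plausible, since vessels, meninges and incoming interneurons lie outside the Emx1 lineage. Whether they could supply 20% depends on their expression of the target, which I don't know. Genomic DNA is an unlikely source after DNase, and I see no particular reason for Tbp to shift.

But does an exon 9–10 signal mean the same thing in both genotypes? In wild type, it represents functional message. In the mutant, it also counts recombined transcripts carrying the stops. Those should undergo nonsense-mediated decay, but decay is often incomplete, so a complete knockout could still read 20%. Sorted cells would carry the same ambiguity, after weeks of breeding.

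Could altered splicing rescue function instead? The insertion splits exon 3 into 70 and 88 bases. Skipping either piece, or all 158 bases, shifts the frame, while retaining the 55 bases introduces stops. None of the obvious products should be functional, yet all contain exons 9 and 10. An in-frame cryptic splice is possible, but nothing here points to one.

What I need to count is message in which bases 70 and 71 of exon 3 are directly joined. That sequence is identical in wild-type and correctly spliced unrecombined RNA, and absent from all those disrupted products. If it falls below 5%, the excess was most likely nonfunctional RNA. If it stays near 20%, intact message really remains, and sorting becomes worthwhile.

I am confident that the present assay cannot give the figure we need, though I can't yet say which source dominates. Before any sorting, I would run the existing cDNA with a forward primer in exon 2, a TaqMan probe centered on the exon 3 insertion junction and a reverse primer in the 88-base portion, normalized as before. I would first check on synthetic templates that it detects the intact junction efficiently and rejects the 55-base insertion.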